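**Brief UV can turn yellowish silver inclusions brown in fixed Drosophila nephrocytes**

When photographing silver uptake in nephrocytes, you might image the cells as they are, or shield them from UV because silver compounds are photosensitive. However, in formaldehyde-fixed garland nephrocytes from larvae fed silver nitrate, the inclusions can be only yellowish, and about 10 seconds of mercury-lamp light through the DAPI filter turns them permanently brown. The colour change and its permanence are less certain than the brown end result, and how much contrast UV adds isn't established.

Imaging after deliberate UV exposure works for telling normal cells from severely defective ones. After the same 10 seconds, wild-type cells show clear brown granules, while trafficking-defective vps8 mutant cells show almost none.

Nephrocytes normally take up dietary silver and store it in lysosomes. UV may brown the inclusions by reducing silver compounds to metallic silver, but this isn't proven, and it could instead darken other lysosomal material.

**Procedure**

1. Raise larvae from the egg on minimal medium (20 g yeast in 35 ml of 1.5% agar) containing 0.005% AgNO3. Raise controls on silver-free medium.
2. Dissect garland nephrocytes from wandering third-instar larvae in PBS. Fix them in 4% formaldehyde in PBS for 30 minutes at room temperature.
3. Find the cells in brightfield to avoid uneven UV doses.
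4. Illuminate every sample for 10 seconds with a 100 W mercury lamp (HBO 100) through the DAPI filter set (Zeiss 49). Keep the optics constant, and include silver-free controls and cells that look empty.
5. Photograph in brightfield with fixed camera settings. Capturing several focal planes with a 40x/0.75 objective and merging them by focus stacking works for these cells.

**Where it applies**

This method works in fixed larval garland cells under the conditions above. Don't assume that it carries over to live cells, pericardial or adult nephrocytes, other tissues or species, or other fixatives, silver concentrations or light sources. Don't assume that darkness measures silver content or reveals mild trafficking defects. If your inclusions are already dark and UV doesn't change them, ordinary brightfield photography is enough.

**Checking your setup**

Photograph spare silver-fed and silver-free normal cells before UV and after 10 and 20 seconds in total. Read the browning as silver only if the silver-free cells develop no brown granules.

When comparing silver inclusions in fixed garland nephrocytes, give every sample the same deliberate UV exposure, starting with 10 seconds, before brightfield photography.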